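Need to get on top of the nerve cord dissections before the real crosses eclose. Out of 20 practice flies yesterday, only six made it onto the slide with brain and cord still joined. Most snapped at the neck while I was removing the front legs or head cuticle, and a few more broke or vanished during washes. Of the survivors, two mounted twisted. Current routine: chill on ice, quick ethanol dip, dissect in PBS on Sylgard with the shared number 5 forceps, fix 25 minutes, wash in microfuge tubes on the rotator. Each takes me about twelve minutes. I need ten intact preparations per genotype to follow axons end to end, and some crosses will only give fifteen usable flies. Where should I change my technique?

Change the order first, so that the neck never takes any tension. Pin the fly ventral side up through the abdomen and cut the legs off with spring scissors, since pulling them tugs on the cord. Remove the proboscis and peel the head cuticle between two forceps, pulling them against each other while the thorax still supports the cord. Then open the thorax, free the cord from the rear forward, and open the neck cuticle last. Get your own undamaged forceps too, because tips that slip make you yank.

Stop using the rotator. Fix and wash in a glass well dish, changing solutions under the microscope, with 0.3% Triton in the washes. Transfer with a wide-bore tip rinsed in BSA to prevent sticking.

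To avoid twists, lay each preparation on a poly-L-lysine coverslip in plain PBS, brain first, then straighten the cord. Mount with spacers about 0.2 mm thick.

Twelve minutes is fine for now, provided you fix each as you finish. Practice on batches of fifteen, noting where each loss happens, until you regularly mount twelve. If necks still snap, fix for 10 minutes with the head and thorax opened, then finish dissecting and complete the fixation. Flip the real crosses into fresh vials now for spare flies.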